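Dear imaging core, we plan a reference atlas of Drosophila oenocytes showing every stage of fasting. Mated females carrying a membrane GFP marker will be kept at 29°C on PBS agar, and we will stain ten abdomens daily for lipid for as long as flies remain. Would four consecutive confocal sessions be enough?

The length of your series is set by how long the specimens survive, in conditions that change more than their calorie supply. If those conditions kill early, later stages never appear, and the last one seen passes for the end of the process.

With PBS agar, flies can die before their reserves require it, so your atlas could finish with lipid-filled oenocytes. Yet that accumulation occupies only about three days. In longer-lived flies those droplets later decline, and small ones appear in the neighbouring fat body after about day five.

Please prepare 2% agar with the holidic diet's salts, trace metals and buffer, omitting all its other ingredients. This extends survival to as much as ten days or so, though the evidence is slim and the explanation unsettled. House 15 females per vial, change vials every second day, and run a pilot survival curve. Then book daily sessions through at least day seven, with provisional slots to day ten.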